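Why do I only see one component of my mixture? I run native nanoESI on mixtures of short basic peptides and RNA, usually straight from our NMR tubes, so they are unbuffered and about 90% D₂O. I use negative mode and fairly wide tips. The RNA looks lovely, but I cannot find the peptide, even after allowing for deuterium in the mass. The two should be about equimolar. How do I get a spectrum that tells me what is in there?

Most people would first add more peptide, assuming that it is scarce or too positively charged to make anions. That alters your mixture and misses the likely cause. Basic peptides can give excellent negative ions from H₂O, yet vanish from D₂O while the RNA carries on. It seems that they pick up so much sodium that their signal is smeared into the baseline. Even desalted samples suffer, and adding salt to H₂O is no substitute for testing the solvent.

Your most useful next run is the identical mixture in H₂O. Here is the full check.

1. Make aliquots containing 0 and roughly 10, 25, 50 and 90% D₂O. Keep the concentrations and tip diameter the same throughout.
2. Spray each in both polarities from a single tip, leaving the tuning alone. Do replicates.
3. Take the signal-to-noise of each component's biggest peak, and work out the H₂O value over the D₂O value for each polarity.
4. Count the rungs of any sodium ladder. They are about 22/z apart, or 21/z if sodium has replaced deuterium. Lengthening ladders and a much steeper drop in negative mode identify the solvent as the culprit.
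5. Try getting the peptide back with tips around 1 µm across. You can also add ammonium acetate or apply something like 100 V of in-source activation, depending on your instrument, though that may knock complexes apart. Don't expect everything back.

List your components using both solvents and both polarities. H₂O has its own bias, as peptide can drown out RNA, so check "equimolar" by quantitative NMR. In fact, your present conditions, with no ammonium salt, are just what you would choose to uncover masked RNA.

The evidence in mixtures is slim, so trust your own controls, and expect a milder effect in ammonium buffers.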